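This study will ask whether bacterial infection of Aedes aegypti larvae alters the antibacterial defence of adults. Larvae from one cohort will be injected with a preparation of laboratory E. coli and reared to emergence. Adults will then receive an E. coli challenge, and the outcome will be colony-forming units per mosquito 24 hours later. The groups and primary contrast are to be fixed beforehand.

The cohort will be split among live E. coli, the same culture heat-killed, sterile broth and no treatment. Killed cells alone could miss an effect: in Anopheles gambiae they scarcely alter adult loads, whereas live cells reduce them by roughly 60–80% and undegradable microspheres by about 60%. Because that pattern is not established for Aedes, both bacterial preparations will be compared with broth within each sex. Killed cells will be accepted for later work only if both lower loads similarly. The primary contrast will be live E. coli against broth.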